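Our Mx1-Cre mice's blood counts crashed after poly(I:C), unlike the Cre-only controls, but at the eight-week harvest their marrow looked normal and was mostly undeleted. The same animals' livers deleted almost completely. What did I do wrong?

Probably nothing. The liver shows that induction worked, and the crash suggests the marrow deleted too. Most likely your gene is needed for hematopoiesis, so rare undeleted stem cells repopulated the marrow, while the slowly renewing liver stayed deleted.

- Harvest 2 to 3 days after the last dose and again at 1 to 2 weeks, measuring deletion by qPCR in sorted stem and progenitor cells. High deletion that fades confirms selection, while low deletion throughout suggests poor marrow recombination.
- Make 1:1 chimeras with CD45.1 competitor marrow, wait 6 to 8 weeks before inducing, and follow blood chimerism against Cre-only donors. This tests whether the requirement is cell intrinsic.
- If interferon confounds the early samples, use a tamoxifen-inducible driver.

Avoid extra doses, since more complete deletion could cause fatal marrow failure.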